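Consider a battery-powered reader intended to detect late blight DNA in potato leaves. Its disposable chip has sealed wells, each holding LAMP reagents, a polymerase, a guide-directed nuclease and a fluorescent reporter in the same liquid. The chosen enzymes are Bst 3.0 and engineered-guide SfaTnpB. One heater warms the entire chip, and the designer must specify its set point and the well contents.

The nuclease shares its well with the amplification reagents throughout heating. Primers and polymerase together inhibit it, and at full strength they produce DNA but no fluorescence at 54–65 °C, although SfaTnpB alone tolerates about 55 °C. Much of the failure from 60 °C up probably reflects heat compounding that inhibition. Detection peaks at 46–48 °C in a diluted mixture, even when gels show no ladder. Specify 48 °C, fill the wells with diluted mix containing one-third the usual primer concentration, and qualify chips by fluorescence and detection limit.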